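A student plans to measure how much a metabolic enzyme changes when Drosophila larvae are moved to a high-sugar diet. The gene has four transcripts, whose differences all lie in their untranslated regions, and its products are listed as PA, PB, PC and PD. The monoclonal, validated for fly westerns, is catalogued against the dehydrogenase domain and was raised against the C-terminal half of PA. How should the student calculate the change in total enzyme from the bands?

Most people would divide the normalized treated signal by the normalized control signal, and here that is correct.

To see why, let c(i) be the amount of isoform i per unit of loaded protein, and let r(i) be the antibody's response to it. Within the linear range, the normalized, background-subtracted signal is

S = Σ r(i) × c(i).

S tracks total protein across changing mixtures only if the responses are equal. When an immunogen extends into an alternatively spliced tail, one response can be zero despite a shared-domain label, as happens with a monoclonal against fly Mmp1. That situation calls for grouping identical proteins, aligning each with the full immunogen, and testing the partial matches that matter.

These four transcripts differ only outside the coding sequence, so their four product names describe one protein. There is a single response r, giving S = r × C, where C is total enzyme. On the same blot, r cancels:

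S(treated) / S(control) = C(treated) / C(control).

Calculate that ratio for each biological replicate and report it as the change in total enzyme.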